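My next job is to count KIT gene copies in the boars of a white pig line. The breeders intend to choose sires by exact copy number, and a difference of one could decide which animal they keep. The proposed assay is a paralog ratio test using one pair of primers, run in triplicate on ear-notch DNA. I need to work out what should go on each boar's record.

Triplicates will only tell me that the answer repeats. If a variant blocks a primer on one copy, all three wells will miss it and agree on a number one too low. That is known from a human beta-defensin assay in Europeans, and I cannot presume pig primers escape it.

Since one copy decides a sire, I want multiplex ligation-dependent probe amplification, with several probes across the repeat and known-copy controls. Until then, records will follow the pattern "3 detected, 4 not excluded". I will have selection wait for the multi-probe counts.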